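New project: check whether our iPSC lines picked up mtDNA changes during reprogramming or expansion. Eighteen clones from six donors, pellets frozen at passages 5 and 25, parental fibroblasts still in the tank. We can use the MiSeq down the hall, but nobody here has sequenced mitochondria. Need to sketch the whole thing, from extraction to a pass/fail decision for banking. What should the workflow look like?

Use long-range PCR and sequence all 42 samples together: both passages of each clone, plus the six fibroblast lines, ideally at the passage used for reprogramming.

Extract total DNA on columns. Amplify two overlapping fragments of about 9 kb with published primers and a high-fidelity long-range polymerase, using 10 to 20 ng DNA and about 25 cycles. Check a gel for shorter products suggesting deletions, pool equimolarly, and put 1 ng into Nextera XT. One 2 × 150 v2 run should give over 3,000×. Include a water blank and a 2% mixture of two donors to test sensitivity.

Align to GRCh38, call with Mutect2 in mitochondrial mode, and check contamination with Haplocheck. Report variants from 2%, then look up each in the fibroblast reads, since many apparently new mutations were already present at low levels. Annotate with MITOMAP and VEP.

There is no universal banking standard, so fix your rules beforehand. I'd fail a donor mismatch, a confirmed large deletion, or a pathogenic or truncating variant above 5%. Hold clones with lower levels of such variants, or uncertain variants rising more than ten percentage points between passages, and pass the rest. Confirm failures from a fresh PCR, using ddPCR for deletions because long-range PCR exaggerates them.

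If only passage 25 fails, re-expand from an early vial and test the actual bank.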